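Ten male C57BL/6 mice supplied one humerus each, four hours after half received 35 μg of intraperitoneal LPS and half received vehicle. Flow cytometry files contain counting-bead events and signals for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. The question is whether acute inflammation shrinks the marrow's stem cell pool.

Each CD201⁺ count equals total stem cells, T, times the fraction expressing CD201, f. Between groups, its fold change is therefore the fold change in T multiplied by that in f. Four hours of LPS lowers f substantially while sparing T, so trading Sca-1 for CD201 manufactures a deficit.

Measure T directly from live Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ singlets:

T = (gated events ÷ bead events) × beads added ÷ fraction of humerus stained.

Give f its own graph. Because evidence for this gate's stability is narrow, inspect Sca-1 for upward drift.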